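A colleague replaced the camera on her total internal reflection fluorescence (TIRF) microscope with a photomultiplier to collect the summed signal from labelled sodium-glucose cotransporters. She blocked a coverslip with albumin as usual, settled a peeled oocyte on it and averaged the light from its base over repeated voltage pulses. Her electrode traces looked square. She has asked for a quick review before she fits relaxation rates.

Record again with the oocyte supported on high-molecular-weight polyethylenimine. This polycation sounds like glue, but it forms a water-rich, conducting cushion thin enough for TIRF. Albumin adds only a few nanometres, so the illuminated membrane may still charge through a highly resistive cleft, which square electrode traces cannot exclude. Soak clean glass for 30 minutes in saline containing about 8.6 mg/mL of the 750 kDa polymer, then wash well and leave it under saline. Coatings have not been ranked, so use di-8-ANEPPS to verify that the base charges several times faster than the transporter relaxes.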